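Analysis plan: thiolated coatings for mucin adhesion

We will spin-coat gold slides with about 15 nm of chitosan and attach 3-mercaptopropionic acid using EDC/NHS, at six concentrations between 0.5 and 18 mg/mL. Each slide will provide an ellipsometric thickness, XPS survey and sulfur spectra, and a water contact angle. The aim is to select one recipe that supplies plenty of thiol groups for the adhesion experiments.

The natural first move is to rank the slides by total sulfur and take the highest. We will not do so, because the chitosan is only adsorbed, and excess thiol appears able to displace it and bind the gold. A jump in sulfur could mean a lost coating, so film integrity will decide which conditions are eligible.

1. We will include buffer-only, EDC/NHS-only and thiol-only controls. We will confirm a pH near 6.5 after all additions, since acid dissolves chitosan.

2. Dry thickness below the buffer-only control will count as film loss. A shortfall against only the EDC/NHS control may just reflect fewer EDC adducts.

3. Au 4f will stay in the XPS quantification. An intact film should show no more than roughly half a percent gold. Rising gold with thinning will be read as detachment.

4. We will fit S 2p for gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES residue at 168–169 eV.

5. Either film loss or thiolate will disqualify a condition. This is the decisive rule. Thinning and rising gold appear before thiolate is detectable, so a clean sulfur spectrum cannot rescue a thinning film.

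6. For eligible films, we will multiply total sulfur by the 164 eV area fraction and select the lowest concentration at which that value levels off. Damaged films will receive no loading estimate, since even their non-thiolate sulfur may not be attached to chitosan.

7. We will soak the selected coating for a week in phosphate-buffered saline at 37 °C and confirm that film and thiol persist.

Contact angle and nitrogen will not count as proof of grafting, because EDC/NHS alone changes both. Displacement is an inferred mechanism, so we will examine the thiol-only controls for thinning as well as adsorbed sulfur.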